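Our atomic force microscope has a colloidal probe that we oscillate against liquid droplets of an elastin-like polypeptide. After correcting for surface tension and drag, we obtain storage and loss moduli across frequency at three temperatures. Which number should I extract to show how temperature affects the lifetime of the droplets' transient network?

Extract the slow time, τ₁, from a two-mode Maxwell model. Match G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²] to your data simultaneously, with common nonnegative parameters, τ₀ < τ₁, and ω in rad/s. Make sure your frequencies extend below 1/τ₁.

Simply taking 1/ω where the moduli are equal underestimates that lifetime. Once the viscosity ratio η₀/η₁ passes roughly 0.25, this shortcut lies closer to τ₀, the time assigned to conformational motion. If warming changes the ratio, you could end up comparing different motions at different temperatures.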